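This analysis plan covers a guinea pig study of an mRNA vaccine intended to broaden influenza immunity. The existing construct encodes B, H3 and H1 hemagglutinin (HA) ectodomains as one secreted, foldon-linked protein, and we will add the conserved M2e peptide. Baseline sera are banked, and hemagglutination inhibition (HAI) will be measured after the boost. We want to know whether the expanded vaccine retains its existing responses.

The primary candidate will keep B HA immediately behind the signal peptide and carry M2e at the C-terminus. An M2e-first version will be analyzed separately, since upstream domains can lower B and neighboring responses even with flanking foldons and long linkers.

For every strain, we will calculate d, the candidate's mean log2 HAI titer minus the concurrent unmodified control's, and report 2^d with its confidence interval. Both ends are being tested because support for this order is limited to mice and other antigens. If both lose potency, M2e will be encoded separately.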